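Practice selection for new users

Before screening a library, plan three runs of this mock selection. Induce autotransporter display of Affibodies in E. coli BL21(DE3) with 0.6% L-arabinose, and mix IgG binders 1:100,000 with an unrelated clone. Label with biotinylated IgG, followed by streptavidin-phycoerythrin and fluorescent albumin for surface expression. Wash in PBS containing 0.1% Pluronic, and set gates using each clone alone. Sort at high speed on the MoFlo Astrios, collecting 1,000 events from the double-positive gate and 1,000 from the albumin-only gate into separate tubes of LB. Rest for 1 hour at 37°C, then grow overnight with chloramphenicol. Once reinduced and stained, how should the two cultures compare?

Recovery depends on the sorted bacteria surviving. Shear could kill some, but E. coli is small, has a tough wall and generally tolerates high-speed sorting. Even 10% survival would leave roughly 100 founders per tube, and survival should be considerably better. Reversing the result would require almost selective elimination of binders, which is implausible when both clones display similar proteins.

Rarity matters more. Collecting 1,000 true binders requires at least 100 million cells, or roughly one to two hours of sorting. False positives at one per 100,000 would halve the purity, and coincident cells could lower it further. However, even 10% purity represents 10,000-fold enrichment, and a tight gate set on the pure clones should limit contamination.

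After reinduction, the double-positive culture should therefore be strongly enriched, showing a prominent population positive for both IgG and albumin, probably a large share of the displaying cells, alongside some carried-over nonbinders. The albumin-only culture should bind albumin with background phycoerythrin, like the unrelated clone, since its 1,000 founders would include only about 0.01 binders even without selection. Both may contain some nondisplaying cells, and the contrast should hold in all three runs.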